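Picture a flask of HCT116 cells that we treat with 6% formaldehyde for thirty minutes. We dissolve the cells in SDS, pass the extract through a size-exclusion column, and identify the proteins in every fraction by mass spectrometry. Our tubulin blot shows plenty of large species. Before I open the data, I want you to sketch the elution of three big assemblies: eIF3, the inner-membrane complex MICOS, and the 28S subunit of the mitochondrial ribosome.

Many of you will have drawn three early peaks. Keep the first two, and move the ribosomal proteins late, to tens of kilodaltons.

Why? In SDS, a complex keeps only the subunits that are covalently attached. Formaldehyde enters cells readily, but that does not guarantee enough links everywhere. The 28S subunit sits in the matrix and tends to fall apart even after this much fixation. So does most of Complex I, which projects into the matrix. Tubulin tells you only about the cytosol, and even MICOS cannot vouch for the whole mitochondrion.

So establish crosslinking compartment by compartment before you predict from assembled size. Pick a known complex in each, and divide its subunits' apparent masses by their monomer masses. Values near one across the complex suggest it came apart. Then look at a native separation. If the complex is whole there, fixation probably fell short, and you should use the native data.

Treat other matrix complexes as at risk and check them individually. The evidence is narrow, and we do not know whether access or chemistry is responsible.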